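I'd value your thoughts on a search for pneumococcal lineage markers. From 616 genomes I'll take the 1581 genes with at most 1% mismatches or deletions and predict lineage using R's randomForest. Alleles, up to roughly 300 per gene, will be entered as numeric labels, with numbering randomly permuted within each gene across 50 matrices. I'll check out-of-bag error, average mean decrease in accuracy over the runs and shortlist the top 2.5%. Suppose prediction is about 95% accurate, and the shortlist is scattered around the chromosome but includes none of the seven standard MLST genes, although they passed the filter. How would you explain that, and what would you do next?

The likeliest way to go wrong despite good accuracy is to treat the ranking as a list of uniquely informative genes. Out-of-bag error tests the whole forest and cannot show that its favourite genes are special. Pneumococcal lineages carry linked alleles throughout the core genome, so hundreds of genes can substitute for one another. Permuting any one then costs little accuracy, and modest differences in how cleanly alleles track lineage decide the order.

The absence of the MLST genes also needs sizing. The shortlist holds about 40 genes, so seven arbitrary genes would contribute only 0.18 on average, and none would appear about 84% of the time. Even with a threefold better chance each, all seven would be missed more than half the time. They were chosen as conserved housekeeping loci that discriminate in combination, so they need not excel individually.

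Numeric coding could mislead by imposing a false order on alleles, but averaging over 50 permutations removes dependence on any particular order. Some preference related to allele number and frequency remains, and can be checked by plotting importance against allele count. It is not needed to explain this result.

The pattern is therefore what redundant, genome-wide lineage signal should produce, and implies neither a faulty analysis nor a failure of MLST or selection on the shortlisted genes. The next step is to inspect the MLST genes' actual ranks, then compare the top seven, the MLST seven and random sets of seven matched for allele diversity. Selection should use training genomes only, with testing on held-out genomes and ideally an independent collection. Similar performance would mean the shortlist is just one of many usable marker panels.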